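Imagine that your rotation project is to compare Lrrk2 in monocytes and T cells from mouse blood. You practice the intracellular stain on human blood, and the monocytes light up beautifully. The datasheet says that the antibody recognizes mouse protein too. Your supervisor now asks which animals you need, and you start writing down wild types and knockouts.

Add a third line to that order: JAX 012466. These BAC transgenics overexpress normal mouse Lrrk2 from its own promoter, and they will be your measurement group. Why? Ordinary mouse macrophages, at least in culture, have roughly a fifth of what ours have. Your wild types may look just like knockouts, whichever clone you buy. Transgenics bring you up to about human levels. Subtract the knockout median from theirs for each cell type, and call the result overexpression. The evidence is modest, so make your wild types nontransgenic littermates and test native detection yourself.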